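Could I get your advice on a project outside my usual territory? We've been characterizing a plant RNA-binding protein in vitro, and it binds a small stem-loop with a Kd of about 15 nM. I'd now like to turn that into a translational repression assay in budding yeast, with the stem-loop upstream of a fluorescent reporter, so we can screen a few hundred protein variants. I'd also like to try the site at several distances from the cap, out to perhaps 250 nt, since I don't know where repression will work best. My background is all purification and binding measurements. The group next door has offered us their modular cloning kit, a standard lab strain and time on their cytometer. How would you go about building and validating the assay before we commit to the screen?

Start near the cap, where bound proteins usually repress best. I'd place the stem-loop at about 10, 30, 60, 120 and 250 nt in unstructured, AUG-free leaders, ideally of equal length. Keep UCC and ACCAC out of the spacers, since designing against pairing can enrich these motifs and they may dim your reporter. Use the kit to integrate each GFP reporter, a constitutive mCherry reference and your protein, BFP-tagged and estradiol-inducible. Check start sites by 5′ RACE, since kit promoters often contribute leader sequence.

Measure GFP/mCherry in three log-phase transformants after overnight induction, comparing each with its uninduced control, because the hairpin alone can repress. Include a nonbinding stem-loop, a binding-dead protein and MS2 coat protein with its hairpin as a positive control. RT-qPCR will reveal any mRNA loss.

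Before screening, test five to ten variants of known Kd at several inducer doses, and choose the dose that separates them best, since excess protein hides weaker binding.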